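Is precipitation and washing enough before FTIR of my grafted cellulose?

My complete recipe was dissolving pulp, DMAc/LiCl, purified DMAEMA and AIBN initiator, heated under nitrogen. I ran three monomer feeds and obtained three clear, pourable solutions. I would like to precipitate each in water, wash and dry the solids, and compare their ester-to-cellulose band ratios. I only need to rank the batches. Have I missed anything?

Your workup suits this reaction. Direct precipitation becomes misleading when DMAEMA is polymerized with a divinyl crosslinker such as methylenebisacrylamide. That can produce insoluble microgel, which gets enclosed in the regenerating cellulose and reads as graft. Such mixtures need diluting, centrifuging and filtering before they meet water.

Your recipe contains no crosslinker. The ungrafted PDMAEMA should therefore consist of soluble chains that washing can remove, which also fits your clear solutions. Go ahead as you intended:

1. Pour each solution slowly into a large excess of stirred deionized water. Break up any lumps so that free polymer has only a short distance to diffuse.
2. Leave the solids in water for about five days, replacing it every other day. This draws out DMAc, lithium chloride, leftover monomer and homopolymer. Work at room temperature, because PDMAEMA becomes less soluble in hot water.
3. Dry under vacuum until the weight stops changing. Treat some unreacted cellulose solution the same way to provide a reference.
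4. Collect spectra from several portions of each solid, keeping the instrument settings and baseline treatment identical throughout.
5. Divide the ester absorbance at 1724 cm⁻¹ by the glycosidic absorbance at 897 cm⁻¹, and average the values for each batch.
6. Wash one portion again, dry it and repeat the measurement. If the ratio drops, continue washing all the batches until it holds steady.

You can then rank the three feeds by that ratio, treating differences smaller than the scatter between portions as unresolved. Describe it as a relative grafting index. An ester band alone cannot distinguish bonded chains from any that remain physically entangled, and converting it to a weight percentage would take standards of known composition. For the comparison you want, ordinary precipitation and thorough washing are appropriate.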